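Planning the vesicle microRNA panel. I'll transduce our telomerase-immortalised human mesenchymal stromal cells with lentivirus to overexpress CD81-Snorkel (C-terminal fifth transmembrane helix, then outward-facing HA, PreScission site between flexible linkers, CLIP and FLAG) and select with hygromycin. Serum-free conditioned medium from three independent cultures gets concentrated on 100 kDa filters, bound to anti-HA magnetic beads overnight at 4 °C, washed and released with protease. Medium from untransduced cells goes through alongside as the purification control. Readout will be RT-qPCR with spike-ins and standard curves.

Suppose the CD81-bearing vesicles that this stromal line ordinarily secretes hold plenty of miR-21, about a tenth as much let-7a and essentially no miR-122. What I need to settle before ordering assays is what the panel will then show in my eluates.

Your tag puts HA and the cleavage site outside the vesicle, so capture and protease release should deliver intact vesicles with their RNA inside. The main question is whether extra, bulky CD81 changes what they carry. It could shift vesicle output or composition somewhat, but CD81 is not a known sequence-specific microRNA sorter, and cargo broadly reflects what the cell expresses. Erasing your ranking would take a tenfold relative shift, or induction of the liver-associated miR-122, and neither is likely from this construct.

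Non-vesicular microRNA, including residual serum material, could also survive the 100 kDa concentration. It would have to persist through washing and then emerge during protease release at levels rivalling the captured cargo. That is unlikely with serum-free collection, and your untransduced control will show that background.

Expect strong miR-21, let-7a at roughly a tenth of its level, and miR-122 undetectable or at background. With comparable assay performance, let-7a will appear about 3.3 cycles after miR-21, though your standard curves should supply the actual ratio. Untransduced eluates should contain little of any of them. Order all three assays as planned, with miR-122 as your negative marker.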